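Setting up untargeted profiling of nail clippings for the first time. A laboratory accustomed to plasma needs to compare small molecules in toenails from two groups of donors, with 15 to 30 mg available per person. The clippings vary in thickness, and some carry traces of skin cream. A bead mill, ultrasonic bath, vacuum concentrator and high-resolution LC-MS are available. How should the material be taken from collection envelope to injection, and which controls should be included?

I would wash, dry, mill and extract a fixed mass in 80% methanol, piloting on spare clippings first.

- Scrape off debris with clean steel tools, record thickness, cream and polish, and cut into 1 to 2 mm pieces.
- Vortex for 30 seconds in 1 mL of water, then twice in acetone, and dry thoroughly. Treat everyone identically and avoid soaking, which leaches metabolites.
- Mill dry at 25 to 30 Hz in one-minute bursts until powdered, chilling stubborn pieces. Steel vials are best. If you use plastic tubes, even reinforced ones, keep solvent out of them after milling, because it extracts contaminants from the scratched walls that can suppress signals.
- Weigh 10 mg of powder into a clean tube, without beads or scraping, and record the actual mass for normalization. Add 500 µL of solvent containing labeled standards, sonicate cool for 30 minutes and shake for two hours.
- Spin at 15,000 g for 10 minutes, dry 400 µL without heat, redissolve in 80 µL of 20% methanol and spin again.
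- Inject 2 to 5 µL on C18 with your plasma gradient, in both polarities.

Include full process blanks that go through the mill with beads and a mock transfer, selected final washes, donors' creams if available, and replicate preparations of pooled powder. Inject a pooled QC every eight samples, run a QC dilution series, and randomize groups throughout. Flag features prominent in washes or creams, since washing cannot remove everything absorbed.

If signals are weak, extract overnight. Add HILIC for polar metabolites, reconstituting in high acetonitrile, or an isopropanol extraction for lipids.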